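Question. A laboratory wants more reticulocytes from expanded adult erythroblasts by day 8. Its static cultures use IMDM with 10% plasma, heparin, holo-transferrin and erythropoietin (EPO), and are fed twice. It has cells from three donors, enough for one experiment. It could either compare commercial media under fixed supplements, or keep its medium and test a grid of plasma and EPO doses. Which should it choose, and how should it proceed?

Model answer. The two designs differ in what they leave untouched. The grid has many conditions, but all are built on one foundation. An experiment cannot measure the cost of something that it never varies, and if that thing is limiting, a flat response to everything else looks like proof that the system is at its best.

In the grid, the untested foundation is IMDM. The laboratory could spend its cells, see little improvement, and accept about half the enucleation available by day 8. It is tempting to assume that plasma makes the medium enough like blood, but at 10% it does not make good the shortfall.

The laboratory should therefore compare media, and include human plasma-like medium (HPLM). Changing to this base lifts day 8 enucleation from about 20–30% to above 50%, with more cells as well. This is an empirical finding from one group, and the components responsible are unknown.

Each donor's cells should be seeded at the same density in IMDM and HPLM. Both receive 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, since HPLM needs nothing further, and both are refreshed on days 3 and 6. The deciding measure is yield per input cell on day 8: viable count times enucleated fraction, divided by cells seeded.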